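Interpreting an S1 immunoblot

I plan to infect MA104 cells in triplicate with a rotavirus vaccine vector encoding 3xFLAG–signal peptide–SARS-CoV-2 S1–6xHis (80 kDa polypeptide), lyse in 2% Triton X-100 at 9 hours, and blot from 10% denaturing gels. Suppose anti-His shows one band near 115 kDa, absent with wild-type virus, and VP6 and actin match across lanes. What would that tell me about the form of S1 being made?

I am comparing the band with unmodified markers and a bare polypeptide mass, so I have about 35 kDa to explain. S1 has about 13 N-glycosylation sites, which at roughly 2–3 kDa each would cover it.

Could the leading FLAG prevent entry into the endoplasmic reticulum? Signal recognition depends on a hydrophobic stretch that can work behind a short extension. Substantial failure would also give a band near 80 kDa, and the acidic tag should slow migration by only a few kilodaltons, so this does not fit.

Wild-type virus controls for antibody cross-reaction, but cannot exclude a fusion product. If the cassette follows NSP3 through a 2A peptide, unseparated protein would also run near 115 kDa. However, 2A skipping is usually efficient, and a lone fusion band would require almost complete failure, which is unlikely with an intact sequence.

I would read the band as full-length S1 that has entered the endoplasmic reticulum and become N-glycosylated, with little unmodified protein in the Triton-soluble fraction. A drop to about 80 kDa with PNGase F would confirm this and exclude the fusion. The blot alone would not establish correct folding or secretion.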